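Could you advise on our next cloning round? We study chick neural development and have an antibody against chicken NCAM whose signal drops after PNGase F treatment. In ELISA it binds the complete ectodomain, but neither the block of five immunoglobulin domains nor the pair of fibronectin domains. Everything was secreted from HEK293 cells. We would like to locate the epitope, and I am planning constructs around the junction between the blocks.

First put all seven single domains on one plate with both blocks and the ectodomain. An antibody can miss a block yet bind strongly to a domain within it, even from the same host, so your blanks do not establish a junction epitope.

Treat any reactive domain as a lead. Remove each of its N-glycosylation sites separately, including those bearing complex glycans, and titrate against wild type. Then repeat the damaging mutations, singly and combined, in the complete ectodomain. A sugar needed on a fragment may be dispensable there.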